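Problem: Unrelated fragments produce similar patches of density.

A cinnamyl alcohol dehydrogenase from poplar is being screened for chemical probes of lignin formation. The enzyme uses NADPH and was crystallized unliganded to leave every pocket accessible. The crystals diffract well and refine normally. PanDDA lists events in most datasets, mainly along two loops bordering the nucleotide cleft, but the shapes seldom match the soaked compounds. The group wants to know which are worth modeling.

Likely cause: The empty cofactor site leaves its loops mobile. PanDDA looks for departures from the average crystal, so variable loops can bury real binders under false events, however good the resolution.

Check: Compare these loops with a holo structure for gaps, weak density and high B-factors. Events in the same places in solvent-only crystals cannot be fragments.

Fix: Repeat the screen on crystals grown with saturating cofactor, even if hits anywhere would be useful. Add NADP to the protein before setting drops, omitting substrates and inhibitors. Choose a free concentration L in the drop above 19 times Kd, which puts occupancy, L/(L + Kd), above 95%. If a mock soak weakens the cofactor density, include NADP in the soaks too.

The benefit has not been widely tested, so first complete the model and run about 40 solvent-only crystals with a few fragment soaks to see whether the loops have quieted.

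Exception: If the probes must occupy the nucleotide cleft, keep the apo form and try clustering datasets by conformation.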